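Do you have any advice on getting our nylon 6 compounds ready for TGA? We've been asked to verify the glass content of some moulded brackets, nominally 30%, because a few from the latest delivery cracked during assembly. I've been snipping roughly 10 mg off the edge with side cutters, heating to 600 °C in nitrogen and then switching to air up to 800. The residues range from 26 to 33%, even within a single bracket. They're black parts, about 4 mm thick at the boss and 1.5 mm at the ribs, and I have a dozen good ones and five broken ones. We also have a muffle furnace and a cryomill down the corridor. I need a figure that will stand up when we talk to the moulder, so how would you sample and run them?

Use the muffle furnace for the figure you take to the moulder. Glass is unevenly distributed in a moulding, so 10 mg edge snips can easily scatter that much, whereas gram-sized pieces average it out. Follow ISO 3451-4 or ASTM D5630, ideally agreeing the method with them first.

- Photograph the broken brackets and set the fracture faces aside. Test all five against at least five good ones, keeping the others as retains, and include pellets and an earlier delivery if you can.
- Cut 2 to 5 g full-thickness pieces from the same position on each, in duplicate where size allows. Ash bosses and ribs separately on a few to measure the variation within a part.
- Dry to constant mass at 80 °C under vacuum, allowing a couple of days for the bosses. Nylon 6 can hold 2% water or more even when filled, which lowers the result by about 0.6 points.
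- Weigh into pre-fired crucibles, char gently under extraction, then ash at 600 °C until the residue is pale, usually two to three hours. Cool in a desiccator, weigh, and refire to constant mass. The carbon black burns off.
- Report each group's mean, standard deviation and 95% confidence interval against the supplier's tolerance, often ±2 points. Check the ash under a microscope, since mineral filler counts as residue too.

If you need TGA, cryomill a few grams, dry and mix the powder well, and run three 20 to 30 mg portions with your existing program. Avoid sieving, which separates glass from polymer.

The glass content may well turn out fine. Nylon 6 is much more brittle when dry as moulded, so cracking in a fresh delivery makes moisture worth checking. Bag some parts now, weigh them before and after drying, and try assembling a few conditioned ones. Also look for weld lines or voids at the cracks. If those are clear, compare viscosity number by ISO 307, corrected for glass, to detect degradation from wet pellets or excess regrind.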